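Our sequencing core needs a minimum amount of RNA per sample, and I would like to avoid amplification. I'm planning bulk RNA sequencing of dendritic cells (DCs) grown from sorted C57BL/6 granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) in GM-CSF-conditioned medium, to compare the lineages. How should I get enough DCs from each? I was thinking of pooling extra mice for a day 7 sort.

Change the collection date before ordering more mice. Day 7 catches MDP-derived DCs near their best, but GMP-derived DCs are still scarce then and peak only after the second week. Your GMP samples would run short of RNA even from healthy cultures. Renew half the GM-CSF medium every three to four days and sort their DCs at about three weeks, with day 21 a serviceable date. Comparing only those with week-old MDP cultures would mix lineage with culture age. Take MDP samples around day 7, then collect both lineages on day 21.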